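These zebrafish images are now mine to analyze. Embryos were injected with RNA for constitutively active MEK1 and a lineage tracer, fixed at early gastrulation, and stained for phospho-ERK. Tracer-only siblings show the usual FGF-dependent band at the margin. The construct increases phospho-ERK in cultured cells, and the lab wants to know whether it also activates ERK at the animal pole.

There is an endogenous signal here, so I should briefly consider whether the construct could subtract from it. That worry applies to an overexpressed receptor that holds on to a co-receptor needed by a related receptor. But we injected MEK1, the cytoplasmic kinase that phosphorylates ERK itself. It acts downstream of the FGF receptor complex and does not compete for its co-receptors. There is no shared receptor partner to top up, and I can treat this as an ordinary test for gain.

I will select tracer-positive animal pole cells without looking at the phospho-ERK channel, then measure their background-subtracted intensity. The comparison is with the same region in stage-matched, tracer-only siblings imaged at identical settings. The marginal band will confirm that staining worked.

Each embryo gets one mean value, and I will check that the difference holds across clutches. If the injected cells are consistently brighter, I will report that the construct activates ERK at the animal pole.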